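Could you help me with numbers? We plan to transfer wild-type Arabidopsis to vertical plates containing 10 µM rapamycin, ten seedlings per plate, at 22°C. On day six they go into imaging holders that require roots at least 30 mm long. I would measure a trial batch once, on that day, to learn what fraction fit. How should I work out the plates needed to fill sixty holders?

You have a single reading long after treatment begins, which gives any early effect time to wash out. Some yeast mutants with defective chromosome pairing look much healthier after prolonged meiotic arrest, probably because the DNA breaks they need keep accumulating. Your roots may recover too, since inhibition by this dose can vanish within two days. A six-day total would then understate their sensitivity.

However, you need to know only whether a root reaches 30 mm by day six. It fits the holder equally well whether it grew steadily or started slowly, so daily marks would not change your count.

Measure once, as planned, across several plates to see how much they vary. Divide sixty by the mean number of usable seedlings per plate, round up, and add spares to cover that variation.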